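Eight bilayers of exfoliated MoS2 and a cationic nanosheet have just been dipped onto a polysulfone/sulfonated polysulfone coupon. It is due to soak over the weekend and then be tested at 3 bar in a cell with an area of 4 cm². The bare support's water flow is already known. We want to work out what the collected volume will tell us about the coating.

Volume V collected through area A in time t at pressure p gives permeability P = V/(Atp). If a fraction f of the support is exposed, parallel flows add, so approximately

P = (1 − f)P(coated) + fP(bare).

Since bare support passes more water, P represents the coated membrane only when f is near zero. Keeping the coupon wet cannot ensure this, because never-dried coatings can lift off during soaking.

Drying suppresses f, but it also lowers both permeabilities, severely so if the support dehydrates. It follows that drying should be partial and should precede soaking. Use 60 °C for 10 minutes after the final rinse, and expect a cost of roughly a fifth with nanosheet spacers.

To locate that cost, calculate D = P(undried) − P(dried) for intact coated coupons and for bare ones. A larger D for coated coupons suggests restacking.

Only visual evidence under one condition supports taking f as zero. Therefore, inspect soaked coupons for missing film and compare steady-state polyethylene glycol rejection before and after storage.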